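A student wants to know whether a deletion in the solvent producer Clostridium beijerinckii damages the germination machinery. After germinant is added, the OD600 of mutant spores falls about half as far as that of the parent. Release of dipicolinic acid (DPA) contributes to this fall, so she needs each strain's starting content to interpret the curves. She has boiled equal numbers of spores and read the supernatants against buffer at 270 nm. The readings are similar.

The usual calculation converts boiled A270 directly into DPA, which would give equal stores and put the blame on germination. Its flaw is that proteins, nucleotides and other compounds absorb there too.

Let B be the absorbance present without boiling, D that of DPA released by boiling, and H that of other material released by boiling. Then:

Unboiled A270 = B

Boiled A270 = B + D + H

A mutant with large B can match its parent even when D is nearly zero, however often the reading is repeated. Subtraction gives ΔA270 = D + H. Because B varies between preparations, each needs its own unboiled control. Because H remains, a specific assay must follow.

1. Make about three independent preparations per strain. Count the spores, since DPA loss can change the number per OD600 unit.
2. Split each into two 1 ml aliquots of about 2 × 10^7 spores. Boil one for an hour while holding the other at 37°C, then pellet both.
3. Report both supernatants' A270 values and their difference.
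4. Add 10 µl of each supernatant to 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. After 15 minutes, read fluorescence at 545 nm, exciting at 270 nm.
5. Convert the terbium-dependent signal to extract concentration using identically diluted standards in the same buffer. Within the linear range, DPA per spore = (boiled − unboiled concentration) × extract volume / spore count.

If the assays disagree, trust terbium, provided spiked DPA is recovered. Substantial terbium signal without boiling suggests leakage or premature germination.

High background is documented in DPA-less Clostridium difficile mutants, but its frequency elsewhere is unknown, so her matching readings leave the question open. If DPA proves absent, that alone could roughly halve the OD600 fall, even with working germination machinery.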